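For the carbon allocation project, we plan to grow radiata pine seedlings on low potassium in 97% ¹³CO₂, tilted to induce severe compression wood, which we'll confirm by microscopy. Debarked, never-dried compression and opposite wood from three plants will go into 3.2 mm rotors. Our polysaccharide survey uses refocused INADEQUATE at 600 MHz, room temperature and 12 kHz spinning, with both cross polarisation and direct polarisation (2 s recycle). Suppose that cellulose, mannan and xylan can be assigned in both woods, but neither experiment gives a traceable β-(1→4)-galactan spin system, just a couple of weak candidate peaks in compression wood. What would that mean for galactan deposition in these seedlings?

Severe compression wood in pine normally carries galactan at several percent to around a tenth of its dry mass, so we would be missing a major polymer. Could low potassium have suppressed it? Deficiency could slow growth and reduce wall production, but selectively removing galactan while leaving severe compression anatomy and the other polysaccharides would be surprising. The seedlings will also bend upright, weakening the stimulus in their upper stems, but our microscopy will establish what we actually sampled.

Poor labelling would hurt, because INADEQUATE needs adjacent carbon-13 atoms. However, we are growing the plants in 97% label, and assignable cellulose, mannan and xylan would show that it reached the wall. Degradation in wet wood over a long acquisition is conceivable too, although galactan within lignified walls is poorly accessible to enzymes. Any released sugars would stay in the rotor and should give sharp signals under direct polarisation.

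The harder question is whether our two experiments together see everything. Cross polarisation favours rigid chains, while direct polarisation with a 2 s recycle favours mobile, quickly relaxing ones. Both then require coherence to last through several milliseconds of echo delays. Hydrated galactan partly restrained by lignin could move at rates that interfere with proton decoupling or 12 kHz spinning, and its signal would die away before detection, whichever way we excited it. Our two negatives could therefore share one cause, and seeing the other polymers would not exclude it. A couple of weak peaks confined to compression wood would fit either abundant galactan that is poorly detected or a small amount detected normally.

We would therefore draw no conclusion of reduced deposition from these spectra. We think it more likely that galactan is present and underdetected, though we are less sure of the precise mechanism. Before it enters the carbon budget, we would measure galactose after acid hydrolysis of both woods from the same three plants, expecting a clear excess on the compression side.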